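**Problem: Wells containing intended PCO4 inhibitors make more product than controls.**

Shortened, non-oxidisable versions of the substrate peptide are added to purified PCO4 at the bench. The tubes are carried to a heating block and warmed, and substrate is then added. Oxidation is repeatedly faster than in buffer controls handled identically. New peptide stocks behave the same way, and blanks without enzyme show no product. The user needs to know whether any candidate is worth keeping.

**Likely cause:** Carrying and warming the tubes amounts to a preincubation. Unreactive mimics can prime PCO4 during this interval, raising its rate several-fold and concealing inhibition. Identical handling of buffer controls does not help, because they contain no mimic.

**Remedy:** Keep all candidates until you have retested them as follows.

1. Warm candidate and substrate in one tube, and enzyme with Fe(II) and ascorbate in another, for six minutes at 25 °C. Combine them to start.
2. Separately, repeat with candidate in the enzyme tube.
3. Include vehicle and an unrelated peptide for each order.
4. Sample early, fit each linear range, and calculate R = candidate rate / matching vehicle rate.

**Decision:** Pursue candidates whose R in step 1 is below one by more than control scatter, and confirm by titrating them in that order. Values near one do not rule out binding.

**Further checks:** A larger R in step 2 supports priming if it exceeds the unrelated peptide's effect. If the absolute rate only matches freshly diluted enzyme, the candidate may simply be preventing activity loss.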